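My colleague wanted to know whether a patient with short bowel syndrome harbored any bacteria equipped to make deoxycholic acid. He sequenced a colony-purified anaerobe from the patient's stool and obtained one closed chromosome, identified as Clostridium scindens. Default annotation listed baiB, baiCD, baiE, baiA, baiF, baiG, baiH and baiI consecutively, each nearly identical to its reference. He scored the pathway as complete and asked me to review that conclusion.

All eight genes sit together on one isolate's chromosome. Completeness scores become misleading in mixed stool reads, where nonproducers can apparently contribute homologs of baiA, baiB, baiCD, baiF and baiH, and the call must rest on baiE searched with diverse references. Here, nothing has been pooled across organisms. The operon is intact, includes baiE and belongs to a known producing species, so the default references were sufficient. His routine scoring is right, and he should report that the patient harbored a strain with the genetic capacity to make deoxycholic acid.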